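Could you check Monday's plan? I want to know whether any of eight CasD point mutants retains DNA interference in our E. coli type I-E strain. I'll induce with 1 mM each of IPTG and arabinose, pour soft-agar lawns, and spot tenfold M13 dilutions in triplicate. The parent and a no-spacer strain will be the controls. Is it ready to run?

Not quite, because your only positive control works at full strength, while your samples may barely work. Every readout has a floor, and a strong control doesn't locate it. Cytometrists meet this with an antibody that clearly recognises one receptor variant on donor cells. Engineered cells bearing that variant can stain so faintly that they are mislabelled, probably because they display much less receptor.

Your parent corresponds to the donor cells, and a partly functional mutant could be written off as dead. Although intact Cascade suppresses plaques at least 10,000-fold and transformation only about 100-fold, a weakened version can give no phage protection while still cutting transformation roughly tenfold. Few variants support this, and the likely explanation is that successive infection cycles swamp a partial defence.

Prepare three plasmids compatible with your resident ones: an empty vector, a target with a functional PAM, and that target with a first-position seed mismatch. Keep your controls and inducers, but induce before making competent cells. Electroporate about 10 ng of each plasmid into three independent batches. Score a mutant as active if the target reproducibly transforms worse than both other plasmids, after correcting for the no-spacer baseline.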